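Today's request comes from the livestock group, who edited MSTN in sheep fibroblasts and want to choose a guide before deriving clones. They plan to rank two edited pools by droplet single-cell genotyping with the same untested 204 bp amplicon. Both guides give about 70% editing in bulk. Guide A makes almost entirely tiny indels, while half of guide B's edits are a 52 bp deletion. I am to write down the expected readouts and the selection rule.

These equally active guides could look very different in droplets. B's deletion spares the primers, but it leaves a 152 bp product, below the roughly 170 bp size at which I stop assuming good recovery. Deletions exceeding about 40 bp can go uncalled in short amplicons, probably for lack of reads in each cell.

My forecast is E × (1 − L), where E is bulk editing and L is the share of edits that are long deletions. A stays near 70%, while B becomes 0.70 × 0.50, or 35%. B would read higher if missed alleles were excluded instead of scored as unedited, but I will allocate cells using 35%.

The selection rule must therefore forbid rejecting B on its single-cell rate or zygosity alone. First I will put each pool through both assays and compare allele frequencies by indel length. A gap only at 52 bp would point to the measurement. I cannot assume that this sparsely documented effect applies to our sheep locus, so good recovery would restore B's forecast to 70%.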